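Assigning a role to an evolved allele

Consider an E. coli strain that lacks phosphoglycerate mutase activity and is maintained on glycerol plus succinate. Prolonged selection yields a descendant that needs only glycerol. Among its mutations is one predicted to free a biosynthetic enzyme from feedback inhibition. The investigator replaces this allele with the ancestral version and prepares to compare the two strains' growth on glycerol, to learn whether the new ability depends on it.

The revertant should not be grown on glycerol before the assay. Although the maintenance medium permits growth, it can also enrich fresh feedback-resistant mutants, which survive washing and make the original allele seem unnecessary.

Instead, raise both strains in M9 with 40 mM succinate and, as a first guess, 5 to 10 mM xylose, which enters above the block by another route. Wash independent precultures and follow each on glycerol for at least five days. Evidence for this substitution is limited, so check that it preserves the parent's phenotype and gives less escape than the maintenance medium.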